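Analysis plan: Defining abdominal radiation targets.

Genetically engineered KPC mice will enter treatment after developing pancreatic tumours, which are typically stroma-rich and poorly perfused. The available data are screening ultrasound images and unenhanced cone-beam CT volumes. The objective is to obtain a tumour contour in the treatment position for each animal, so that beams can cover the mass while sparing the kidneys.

Inject Fenestra LC intravenously, at the manufacturer's recommended dose, a full day before the planning scan. Unenhanced or early imaging will not separate tumour from its neighbours, but this liver-directed lipid gradually enters even poorly perfused KPC tumours. Expect patchy enhancement, locally reaching liver intensity, with some still visible six days after dosing. Distinguish the mass from liver and spleen anatomically, and include its weakly enhanced portions in the target. Support for this approach is only qualitative, so verify the first contours by ultrasound or dissection.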